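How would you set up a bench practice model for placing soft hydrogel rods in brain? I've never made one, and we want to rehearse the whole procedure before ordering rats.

Use 0.6% agarose, a standard brain stand-in that is clear enough to see through. Boil 0.6 g in 100 ml saline, pour it 3 cm deep into clear, flat-sided containers and allow an hour to set.

Secure one in your stereotaxic frame with graph paper behind it. Load a dyed rod into your actual cannula, lower at 1 to 2 mm per minute, then withdraw over a stationary plunger. Film from the side to catch buckling or pullback, and aim for five straight, full-length, on-target placements in a row.

Warm the gel to 37 °C if your rods are temperature-sensitive, and add a printed rat skull to rehearse drilling. Agarose doesn't bleed or stick like tissue, so finish with fresh butcher's brain or a surplus rat cadaver. If rods or their contents end up compacted, tissue may be entering the cannula during descent. Try covering it with a sealed, pre-slit polymer sheath, pulled up at depth to tear it open.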